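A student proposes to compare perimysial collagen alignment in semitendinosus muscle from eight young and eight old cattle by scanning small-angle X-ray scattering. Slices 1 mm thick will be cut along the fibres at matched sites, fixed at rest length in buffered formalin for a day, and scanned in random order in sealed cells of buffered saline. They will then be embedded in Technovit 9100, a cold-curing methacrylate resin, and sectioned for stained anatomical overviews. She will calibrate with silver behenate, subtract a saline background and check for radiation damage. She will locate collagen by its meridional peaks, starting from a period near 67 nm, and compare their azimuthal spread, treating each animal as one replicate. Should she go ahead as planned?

The resin is the first thing that catches the eye, because dehydration and methacrylate embedding can shrink collagen and alter its scattering contrast. Here, though, embedding follows scanning and serves only for anatomical overviews, so it cannot affect the measured alignment.

Formalin does come first, and it can shift the collagen period slightly and change peak intensities. She is using 67 nm only as a starting point, and her outcome is the angular spread of the peaks, which a small radial shift should leave intact. Young and old collagen differ in cross-linking and might respond somewhat differently to fixation, but holding the slices at rest length and keeping them wet leaves little room for wholesale reorientation.

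Could she find an age difference if alignment were really the same? Unequal stretch would do it, since perimysial fibres rotate as muscle lengthens, but rest length, matched sites and a common cutting direction address that. Drying, instrument drift and beam damage are met by sealed cells, random order and the damage check. More collagen in older animals would strengthen the peaks without in itself changing their angular width.

The remaining candidate is scattering from the wrong structure. Muscle filaments give reflections too, but their main axial repeats differ from collagen's, and their strong lattice reflections lie across the fibre axis. Locating a series of collagen orders is therefore much more selective than measuring overall anisotropy. Endomysial collagen shares the period, but from general knowledge of bovine muscle, perimysium holds most of the intramuscular collagen and is prominent in semitendinosus. Its seams should stand out in a scanned map. A millimetre of tissue will superimpose some differently oriented layers, yet that thickness is the same in both groups and the projected spread remains a fair comparison.

Eight animals per group may miss a subtle effect, but she has chosen the correct unit of replication. I am fairly confident that the design measures what she intends, and she should go ahead as planned.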